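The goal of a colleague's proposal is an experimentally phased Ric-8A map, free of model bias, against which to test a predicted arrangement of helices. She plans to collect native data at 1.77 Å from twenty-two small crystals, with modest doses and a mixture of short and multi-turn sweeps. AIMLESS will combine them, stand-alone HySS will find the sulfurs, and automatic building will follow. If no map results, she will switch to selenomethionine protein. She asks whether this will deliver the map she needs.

Her map depends on a correct sulfur substructure, and the merging step is the main threat to it. When faint Ric-8A anomalous data go through AIMLESS with few changes to its defaults, the half-set anomalous correlation ends up near zero and a search finds almost nothing real. With phenix.scale_and_merge, the same data support finding about nine-tenths of the sites. As written, the proposal could send her into selenomethionine work while she already holds enough data. It should be revised as follows.

1. Supply phenix.scale_and_merge with the unmerged intensities from all twenty-two crystals. Set minimum_datafile_fraction to 0.05, because the default of 0.30 can exclude her short sweeps.

2. Assess anomalous correlation on the combined data. Retain crystals that show none individually, unless leaving them out brings a clear improvement.

3. Use SHELXC/D for the search, with data limited to where d″/σ declines to about 1.3–1.4 and as many as 10,000 trials. Stand-alone HySS can miss most sites even in a good Ric-8A merge. If she prefers HySS, she should run it inside phenix.autosol with all data to 3.4 Å enforced.

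4. Identify a high-scoring population that stands apart when CCall is plotted against CCweak. Phase with its sites in both hands and confirm the solution by density modification.

5. If a merge with good signal gives no solution, try a different search, such as PRASA. If the Phenix merge has little signal, add long, low-dose helical sweeps from her finest crystals and merge again. Multiplicity of about 250 and overall I/σ above about 125, in Phenix's reckoning with Friedel mates apart, are useful aims. They are not pass marks, as the quality of the crystals may be equally important.

She should keep the predicted model out of all these steps, hold selenomethionine in reserve, and compare the helices against the density-modified map from the Phenix merge.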